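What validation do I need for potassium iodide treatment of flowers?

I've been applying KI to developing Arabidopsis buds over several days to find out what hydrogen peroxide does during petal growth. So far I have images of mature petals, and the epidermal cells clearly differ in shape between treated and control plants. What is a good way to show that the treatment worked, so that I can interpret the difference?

**Best answer:** You need two stains, one for H2O2 and one for superoxide. People often skip the second, reasoning that removing a downstream product leaves its precursor untouched. Yet mature petals given repeated KI tend to stain more brightly for superoxide. Your cells may be responding to that gain, to the peroxide loss or to both.

Start with mock, KI and 5 mM n-propyl gallate groups. A suitable KI schedule is 1 mM daily for five days from stage 7. Propyl gallate removes superoxide and shows whether that stain responds properly.

Collect stage 14 flowers, since both signals are normally strongest then and H2O2 is barely visible before about stage 10. Share each group's sibling petals between these solutions, both in 50 mM phosphate buffer at pH 7.4:

- For superoxide, soak for 30 minutes in 40 µM dihydroethidium (DHE). Excite at 514 nm and record 520–600 nm.
- For H2O2, soak for 30 minutes in 10 µM CM-H2DCFDA and rinse three times with buffer. Excite at 488 nm and record 500–570 nm.

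At the microscope, use KI petals to pick the DHE gain, or you risk clipping the increase. Use mock petals for the other dye. Look through all groups before fixing the settings, and always measure the central adaxial blade, away from the flat cells at the base.

Subtract background, then divide treated intensity by mock for each dye. With KI, anticipate more than one for DHE and less than one for CM-H2DCFDA. Propyl gallate should bring DHE under one. Report both dyes as relative signals, since neither is fully specific.

Do check the direction yourself. Labs disagree, and KI can even reduce superoxide staining in roots that overproduce reactive oxygen species.

The superoxide rise hasn't been shown to cause the shape change. You could try adding just enough propyl gallate to KI to restore mock-level DHE, then rescoring shape. That idea is untested, and excess scavenger will itself broaden tips.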